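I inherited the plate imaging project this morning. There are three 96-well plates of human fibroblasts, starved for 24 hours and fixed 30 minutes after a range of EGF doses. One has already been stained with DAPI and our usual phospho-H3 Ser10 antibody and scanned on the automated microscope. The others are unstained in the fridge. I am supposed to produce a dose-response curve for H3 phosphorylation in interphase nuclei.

My microscope only sees what the antibody binds. In these cells, the EGF rise should be on lysine-9-dimethylated tails, which many Ser10 antibodies cannot recognize, so I could get a falsely flat curve. I'll stain spare wells for H3K9me2S10ph and matched wells for conventional S10ph. First I need peptide spots showing that the new antibody binds the dual mark but neither single mark nor unmodified H3. I'll exclude mitotic nuclei and plot each stain relative to its own vehicle mean. Reports elsewhere are mixed, so I'll let both curves test my expectation.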